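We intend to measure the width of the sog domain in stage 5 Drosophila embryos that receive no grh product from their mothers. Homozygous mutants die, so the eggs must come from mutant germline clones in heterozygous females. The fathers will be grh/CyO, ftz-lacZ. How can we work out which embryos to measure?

Make the clones over FRT42D GFP. Clones require a living mother, and the common 2R FRT ovoD chromosome kills zygotes carrying grh on the homolog.

In FRT42D grh/FRT42D GFP females, FLP recombination produces germ cells with two grh copies and therefore no GFP. Other germ cells deposit the maternally expressed marker. Given GFP-free fathers, a dark embryo must consequently come from a mutant clone.

Half of those embryos inherit the balancer, but few seem to show its stripes, so stripelessness cannot establish a zygotic null. Hand-pick dark embryos, then fix and measure them as one group.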